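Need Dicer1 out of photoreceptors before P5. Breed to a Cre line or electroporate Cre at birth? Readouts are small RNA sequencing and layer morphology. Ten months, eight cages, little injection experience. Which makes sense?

Breed, using the 219-kb BAC-Crx-Cre, which acts early in rods and cones. Confirm the construct, because the 12-kb promoter Crx-Cre also deletes in the retinal pigment epithelium (RPE) and brain, where losing Dicer1 could disturb retinal layering or growth. Electroporation reaches only a patch and largely misses cones, so you would need to sort cells for sequencing, and a beginner's injections cause detachments and rosettes that would confound your morphology. Rhodopsin-iCre75 starts too late.

Cross BAC-Crx-Cre to Dicer1 flox/flox, then Cre-positive flox/+ offspring back to flox/flox. A quarter of those pups will be knockouts, arriving about four months after the first mating. Add one tdTomato reporter cross to check that photoreceptors are labelled before P5 and the RPE is not. Use four cages for these crosses, two for stock and two for weanlings. Even allowing two months for import, that leaves time to sequence.

Collect at P5, P14 and P21, with four or five knockouts and Cre-negative littermates per age, using one eye for sections and the other retina for RNA. Use an extraction that retains small RNAs and add spike-ins, because standard normalisation hides global miRNA loss. Mature miRNAs can long outlast the gene, so check photoreceptor-enriched miR-182 and miR-183 by qPCR in the first P5 litter before paying for libraries. Inner retinal miRNAs will largely remain.

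If BAC-Crx-Cre needs slow cryorecovery, use a locally available Six3-Cre or Chx10-Cre, accepting mosaic deletion in progenitors and defects that may not originate in photoreceptors. I would electroporate only with an experienced injector and access to a sorter.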